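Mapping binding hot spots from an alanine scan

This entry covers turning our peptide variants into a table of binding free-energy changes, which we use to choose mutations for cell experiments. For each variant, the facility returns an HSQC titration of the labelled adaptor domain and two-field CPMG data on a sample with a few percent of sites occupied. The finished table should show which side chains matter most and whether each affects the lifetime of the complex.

Anchor every variant's bound population to its titration before fitting the dispersion. Even short, weak binders can exchange among bound conformations, raising the bound R2. A fit that shares R2 between states then underestimates the population while reproducing the shifts. Kd can come out about tenfold high, which is about 1.4 kcal/mol at room temperature. That error may cancel between variants, but cancellation cannot be assumed.

1. Examine the spectra nearest saturation. Interface peaks that stay weaker than residual free-bound exchange allows point to motion within the complex. Recovery on warming supports this reading.

2. Measure Kd from fast-exchanging peaks or full lineshapes. Match the dispersion buffer and temperature, because affinity depends on both.

3. Calculate pB = [S − √(S² − 4PL)]/(2P), with total sites P, total peptide L and S = P + L + Kd. Lock this value, so that fast bound-state relaxation cannot pass for low occupancy.

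4. Fit both fields with the Bloch-McConnell equations, using one kex per variant and one |Δω| in ppm per residue. Let free and bound R2 vary independently for each residue and field, so that the extra relaxation has somewhere to go.

5. Tabulate koff = (1 − pB)kex, the lifetime 1/koff, and kon = koff/Kd. Use titration affinities for ΔΔG = RT ln(Kd,variant/Kd,parent). Refit across the Kd and concentration uncertainties, because bound R2 can absorb errors in them.

6. Run the shared-R2 fit with pB free, and compare (1 − pB)(L/pB − P) with the titration Kd. Evidence for the tenfold figure is narrow, so this tells you the bias in your own system.

7. Confirm that the locked fit keeps the shift agreement and puts high bound R2 at the weak peaks. Expect χ² to be equal or only slightly better. Its Kd is an input and validates nothing.

8. List both koff estimates, and choose mutations using conclusions that hold under both models.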